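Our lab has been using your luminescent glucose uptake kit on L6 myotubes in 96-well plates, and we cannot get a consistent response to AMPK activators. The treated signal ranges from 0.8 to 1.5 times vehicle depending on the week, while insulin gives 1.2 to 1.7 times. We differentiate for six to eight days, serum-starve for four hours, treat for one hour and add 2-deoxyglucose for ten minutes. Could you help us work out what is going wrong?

My best bet is variable differentiation with high basal uptake, since insulin also fluctuates. Even good L6 cultures often give only 1.5 to 2-fold responses.

1. Standardise the myotubes. Use low-passage cells, never let stocks reach confluence, and fix seeding density and differentiation time (try seven days in 2% horse serum).
2. Lower basal uptake. Compare your four-hour starvation with overnight, and wash gently with warm buffer, because stress activates AMPK.
3. Remove residual glucose, which competes with 2-deoxyglucose, using two glucose-free washes.

Run one plate with six replicates each of vehicle, 100 nM insulin, 2 mM AICAR and a cytochalasin B background control, then blot parallel wells for phospho-ACC. If that stays flat, check activator dose and stock. If it rises but uptake remains weak, try fresh cells or L6-GLUT4myc.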